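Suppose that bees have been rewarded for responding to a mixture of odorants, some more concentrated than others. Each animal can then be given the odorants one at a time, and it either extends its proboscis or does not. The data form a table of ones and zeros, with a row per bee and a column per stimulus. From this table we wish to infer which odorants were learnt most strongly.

As a simple model, let a bee respond when its internal drive passes a threshold, and let drive rise with both memory strength and odour concentration. The score records only whether the threshold was passed. At high concentration, weak and strong memories both pass, so their proportions meet at a ceiling. Equalising concentrations does not help if the shared level remains high. Lowering it does, because weak memories drop below threshold first. The procedure follows from this.

1. Training strengths may lie on the ceiling, so take the weakest, c, and give all components one series reaching c/10 or lower. Training at 1:10 and 1:100 calls for 1:1000, 1:100 and 1:10, with separation expected at 1:1000.
2. The model does not fix that factor, and its empirical support is slim. Pilot your solvent and delivery, diluting further if everything matches the blend and choosing an intermediate level if everything fails. Some complex blends separate without extra dilution.
3. A zero might mean failed detection, so confirm learning and discrimination of each odorant at the lowest level in separate bees.
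4. Binary scores are noisy, so train at least 30 bees per blend, with three rewarded trials ten minutes apart and another next morning.
5. Test unrewarded in ascending concentration, randomising within levels. Such tests cause extinction, so interleave blend trials rewarded for 0.5–1 second. Analyse bees that maintain their blend response and report exclusions. If the added training matters, use one group per dilution.
6. Identity and concentration are entangled, so rotate the dominant odorant across groups and add an equal-ratio blend.
7. Scores repeat within bees, so use Cochran's Q, then McNemar tests against the blend at 0.05/k for k comparisons. Give proportions, since nonsignificance does not demonstrate equality.

Components that sustain blend-like responding as others decline are the best learnt, within that blend alone.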